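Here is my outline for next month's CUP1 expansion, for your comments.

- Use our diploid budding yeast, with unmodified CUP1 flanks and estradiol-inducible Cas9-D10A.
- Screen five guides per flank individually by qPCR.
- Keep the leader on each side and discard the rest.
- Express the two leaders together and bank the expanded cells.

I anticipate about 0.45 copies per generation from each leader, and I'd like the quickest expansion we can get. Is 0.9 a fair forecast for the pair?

Keep the weaker guides, and compare a few pairs before you commit to the leaders. I would not budget on 0.9. At native CUP1, two strong guides can add more than either alone but less than their sum. A strong guide with a moderate partner can expand the array two to three times as fast as the strong pair, and a guide that does almost nothing alone can roughly double a strong partner's effect. Your third step would throw those combinations away.

The solo screen cannot tell you which will win. Changing the partner also changes its sequence and nick position, so any advantage belongs to that pair as a whole. I suggest this revision.

1. If the lab already has a pair that works, copy its sequences and positions before varying either.
2. Otherwise, take your best guide and pair it with the opposite flank's leader.
3. Also pair it with one or two weaker guides from that opposite flank. Start with one giving about 0.15–0.21 copies per generation alone, and don't rule out a nearly inactive one as the other.
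4. Include each of these guides alone and a non-targeting control. Do everything in the finished diploid, because any later engineering of the locus can change solo strength.
5. Sample for starting copy number, then induce triplicate cultures side by side with 10 nM β-estradiol for three days.
6. Count generations as log2(final density / starting density), summed over passages.
7. Measure copy number by qPCR and calculate (final copies − starting copies) / generations. The non-targeting control shows how much change occurs without targeted nicks.
8. Rank pairs by this absolute rate. A pair can exceed its solo sum handsomely and still be slow.

Base your forecast on the winning rate. If a weaker partner adds more copies per generation, make the bank with that pair. If the two leaders match or beat it, use the leaders.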